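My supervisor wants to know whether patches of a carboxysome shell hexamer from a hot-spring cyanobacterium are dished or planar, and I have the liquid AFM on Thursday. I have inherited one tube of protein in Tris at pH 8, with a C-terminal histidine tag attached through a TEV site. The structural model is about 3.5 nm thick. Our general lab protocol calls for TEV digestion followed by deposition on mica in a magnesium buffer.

A quick run of the lab protocol could have me reporting planar sheets when the mica had made them planar. After digestion the hexamer may barely adsorb, and magnesium plus a larger dose would put it in direct contact with the surface, which probably irons out curvature. My main decision, then, is to leave the tag and TEV linker on as a flexible, positively charged anchor.

First I will look up which face bears the C-termini, since I expect it to face the mica. Next I will replace the Tris with MES at pH 6.5 and include no divalent cations. At pH 8 the histidines would have too little charge to hold on. Phosphate would also do, as carboxysome proteins seem to need a phosphate or sulfonate to form extended curved mosaics.

I will start with 50 ng and work toward 100 ng cautiously, because a small increase can cover the bare mica that I need as a baseline. Should nothing bind, pH 6.0 comes before any magnesium. I will give assembly up to about an hour, rescanning as I go, and vary the time or monovalent salt if needed. I will not use glutaraldehyde, which can damage sheets, or average frames taken minutes apart, during which patches change.

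For analysis, I will first compare layer height with 3.5 nm. A near match suggests direct contact, while roughly an extra nanometer suggests that the tags are propping it up. Then I will draw a line through each patch and take arctan(rim rise / horizontal distance) as its slope. Rims rising much less than 3.5 nm would count against stacked hexamers, and dishes in solitary islands would count against buckling from crowding.

This tube goes entirely to tagged imaging. Later I can ask for another linker or a short lysine tag, along with an identically tagged relative to see whether it stays flat. Those checks matter because the tethering explanation is not settled. My protein may prove flat anyway, and any dishes I find will not establish its shape inside the cell.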